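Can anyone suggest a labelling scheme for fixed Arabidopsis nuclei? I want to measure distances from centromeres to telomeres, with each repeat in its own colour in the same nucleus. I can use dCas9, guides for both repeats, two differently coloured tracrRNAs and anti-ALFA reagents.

Most people would first try standard CRISPR-FISH with one tracrRNA colour per target, and that is right here. Tag number matters when you detect a single target through minibody and secondary antibody. At fixed Arabidopsis centromeres, six ALFA tags per end then give about twice the relative signal of three per end. You need to distinguish two targets, however, and ALFA detection would paint both alike. Assemble each guide separately with its own coloured tracrRNA and dCas9, apply both complexes, and skip the antibody incubations.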